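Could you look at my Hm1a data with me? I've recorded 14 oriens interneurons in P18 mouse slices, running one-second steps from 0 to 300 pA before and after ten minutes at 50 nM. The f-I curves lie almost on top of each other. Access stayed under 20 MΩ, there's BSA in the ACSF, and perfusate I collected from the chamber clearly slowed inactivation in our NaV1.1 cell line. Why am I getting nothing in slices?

My best bet is that your steps aren't testing what Hm1a changes. Rates can stay flat while synaptically evoked firing rises, probably because somatic injection bypasses dendritic amplification, and near threshold a few millivolts turn failures into spikes.

Hold cells near −60 mV without synaptic blockers and stimulate the Schaffer collaterals, adjusting until ten shocks at 1 Hz evoke four to six spikes. Apply Hm1a, keep the intensity fixed, and compare spike probability across cells against time-matched vehicle controls. Hm1a can also excite the pyramidal cells relaying this input, so monitor the fiber volley and field EPSP, or bypass them with alveus stimulation.

Check your existing sweeps first, since a more negative first-spike threshold or less decline in dV/dt at 300 pA would suggest the toxin is working.

Oriens interneurons are a mixed population, so analyze fast-spiking cells separately from OLM-like cells with prominent sag. For fast-spiking cells, extend the steps to depolarization block, perhaps 600 to 1000 pA, then compare the current at block and the amplitude and maximum dV/dt of late spikes. Record at 32 to 34 °C.

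The next possibility is poor penetration. Active peptide reaches the chamber, but the concentration inside the slice could be much lower. Choose superficial cells and wash in for 20 minutes, then try 200 to 500 nM or a local puff, accepting some loss of selectivity.

If firing still doesn't change, measure TTX-sensitive sustained current in nucleated patches. An increase would show that the native channels respond, and Scn1a heterozygous cells whose sustained firing collapses would then be worth trying.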